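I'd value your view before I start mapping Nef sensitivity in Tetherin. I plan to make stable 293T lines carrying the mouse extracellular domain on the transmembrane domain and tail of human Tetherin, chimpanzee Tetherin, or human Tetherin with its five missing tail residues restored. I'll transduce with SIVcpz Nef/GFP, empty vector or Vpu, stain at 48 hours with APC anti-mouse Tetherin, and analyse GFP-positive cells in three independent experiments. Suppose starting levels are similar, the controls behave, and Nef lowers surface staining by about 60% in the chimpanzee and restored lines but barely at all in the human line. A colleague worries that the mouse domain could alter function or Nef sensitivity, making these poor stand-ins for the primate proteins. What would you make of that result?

I'd take it as good evidence that those five tail residues determine sensitivity to downregulation by SIVcpz Nef, and that their absence explains why human Tetherin resists it.

Could the mouse domain be producing that pattern? It is identical in all three lines, so any general effect on folding, trafficking or antibody binding is shared. To mislead us, it would have to create a Nef response that depended on five residues on the other side of the membrane. That seems far-fetched, because Nef acts from the cytoplasm, where you have kept the primate sequences. Nor has the swap abolished responsiveness, since two lines lose about 60% of their staining from similar starting levels.

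The human and restored lines are the decisive pair, as they differ only by those residues, and restoring them brings the response up to the chimpanzee level. So I'm content with the chimeras as stand-ins for mapping surface downregulation. I'd go ahead, and substitute residues within the restored stretch to find which ones Nef needs.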